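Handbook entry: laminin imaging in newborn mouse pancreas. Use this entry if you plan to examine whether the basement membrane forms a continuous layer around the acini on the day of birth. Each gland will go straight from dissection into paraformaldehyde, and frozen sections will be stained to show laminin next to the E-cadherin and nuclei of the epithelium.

1. Follow the standard fixation procedure. Newborn mouse pancreas needs EDC crosslinking to avoid collapse when its cells are stripped out with acetone, NaOH and DNase. These glands are fixed with their cells in place, so omit EDC.
2. Immerse promptly in cold 4% paraformaldehyde, because pancreas deteriorates quickly after dissection.
3. Wash in PBS and equilibrate in 30% sucrose before embedding and freezing, to limit ice damage.
4. Section and stain as usual. Score continuity where acini are cut squarely, since glancing cuts blur their borders.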